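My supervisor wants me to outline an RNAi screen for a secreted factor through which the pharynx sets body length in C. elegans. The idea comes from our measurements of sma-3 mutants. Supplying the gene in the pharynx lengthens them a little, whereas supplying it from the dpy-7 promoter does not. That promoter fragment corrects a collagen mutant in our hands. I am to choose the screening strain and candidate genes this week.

What catches my eye is that our only hypodermal driver comes from a cuticle collagen gene, and its positive control was also a collagen. Passing that control doesn't show that it can supply a Smad usefully. Both dpy-7 and rol-6 can give false negatives here, so the screen may wrongly assume that hypodermal SMA-3 does nothing.

I'll hold off on candidates and make elt-3::sma-3, with a native-promoter version as my reference. I'll also inject the myo-2 and marg-1 constructs with and without the dpy-7 one, since a driver that fails by itself may still boost pharyngeal rescue considerably.

I want several lines of each in a null background, chosen as marked larvae. After synchronizing at 20°C, I'll take lengths at 96 hours and around 120, trusting the reading when all are laying. My score is 100 × (array-bearing mean / array-free sibling mean − 1).

Even partial elt-3 rescue, or a boost from the mixture, would put hypodermal targets on my candidate list. The case against dpy-7 is thin, and it has worked for others, so I'll retest it with fresh lines too.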